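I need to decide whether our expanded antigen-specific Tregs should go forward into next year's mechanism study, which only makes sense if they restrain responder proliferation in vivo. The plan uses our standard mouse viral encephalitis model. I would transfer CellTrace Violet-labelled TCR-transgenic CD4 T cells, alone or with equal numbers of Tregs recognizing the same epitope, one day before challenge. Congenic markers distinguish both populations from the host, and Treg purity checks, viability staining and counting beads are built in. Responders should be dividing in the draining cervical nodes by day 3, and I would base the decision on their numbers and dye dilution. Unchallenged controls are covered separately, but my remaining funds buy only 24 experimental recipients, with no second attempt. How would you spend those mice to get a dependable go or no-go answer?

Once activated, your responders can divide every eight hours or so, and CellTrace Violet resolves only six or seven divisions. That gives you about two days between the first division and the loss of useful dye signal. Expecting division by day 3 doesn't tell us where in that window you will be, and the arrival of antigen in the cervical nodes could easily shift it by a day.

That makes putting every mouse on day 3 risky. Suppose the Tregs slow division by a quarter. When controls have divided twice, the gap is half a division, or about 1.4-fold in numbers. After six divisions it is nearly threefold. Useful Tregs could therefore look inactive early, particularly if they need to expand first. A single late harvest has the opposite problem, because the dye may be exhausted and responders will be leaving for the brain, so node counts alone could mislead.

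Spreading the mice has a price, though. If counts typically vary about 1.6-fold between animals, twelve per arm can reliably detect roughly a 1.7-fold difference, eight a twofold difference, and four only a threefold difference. Larger groups would not help, however, if the node itself gave a biased answer. Could the Tregs change how quickly responders leave it? The cells that depart tend to be the most divided, so if Tregs hold them back, treated nodes could contain more responders with greater dye dilution despite real suppression. That risk applies as soon as exit begins, possibly by day 3. You need to see where the cells go and how that changes from day to day, and extra tissues cost no extra mice.

I would harvest four mice per arm on each of days 3, 4 and 5, accepting that a subtle effect may be missed. Measure absolute responder numbers and dye profiles in the cervical nodes, spleen and brain of every animal, and read the sites together. More divided cells in the node with fewer elsewhere suggests retention and is no reason to reject the Tregs. Go forward if they reduce overall responder accumulation and division as the response develops. If expansion is similar and only location differs, stop.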